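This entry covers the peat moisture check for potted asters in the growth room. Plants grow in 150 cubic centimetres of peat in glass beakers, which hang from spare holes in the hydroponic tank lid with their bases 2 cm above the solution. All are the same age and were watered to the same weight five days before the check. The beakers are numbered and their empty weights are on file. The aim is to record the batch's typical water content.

Most people would oven dry a random sample and take the average, and that is the right procedure here. Suspended peat needs different handling when roots grow out of the pot and into the solution. As few as three clinging together can then wick it to above 70% water, while unconnected pots dry, so pots must be grouped by root connection. Neither roots nor solution can pass through the bottom of a glass beaker, so this batch can be treated as one group.

1. Choose ten beakers by drawing their numbers at random. Picking the nearest ones could favour a warm or draughty position.
2. Collect them together and note the time since watering. The plants keep using water, so samples taken hours apart are less comparable.
3. Cut each shoot at the peat surface and wipe the outside of the glass. Water in leaves or condensation would otherwise count as peat moisture.
4. Weigh each beaker with its contents straight away, before more water evaporates.
5. Dry the beakers at 105 °C until successive weights agree, cooling them in a desiccator before each weighing. Stopping early understates the water content, and dry peat takes up moisture from room air.
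6. Subtract the final weight from the fresh weight. The glass appears in both, so its weight cancels.
7. Calculate percent water by volume as 100 × grams lost / 150. This works because a gram of water occupies about one cubic centimetre. Note that the result includes water from roots left in the peat.
8. Look over the individual values and check any odd ones against the weighing record, since a copying error can shift a small sample's average.
9. Report the mean, standard deviation and number sampled, with the container type and watering date, so that later batches can be compared on the same basis.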